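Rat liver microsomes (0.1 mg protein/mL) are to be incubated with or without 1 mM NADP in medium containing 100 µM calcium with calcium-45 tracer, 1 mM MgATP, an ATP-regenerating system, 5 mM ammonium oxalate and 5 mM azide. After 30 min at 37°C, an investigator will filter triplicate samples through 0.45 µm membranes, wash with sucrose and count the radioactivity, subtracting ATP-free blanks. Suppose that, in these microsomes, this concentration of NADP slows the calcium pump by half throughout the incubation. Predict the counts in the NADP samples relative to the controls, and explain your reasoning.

The filter counts reflect calcium pumped in minus calcium lost, so it is worth asking whether leakage could break the link with pump rate. With 5 mM oxalate, most of the accumulated calcium precipitates inside the vesicles. Free luminal calcium stays low, and efflux should be small beside influx. NADP would have to open a substantial additional leak to push the counts well below half, and nothing here suggests that it does. Although the endpoint alone could not distinguish leakage from inhibition, your premise already specifies the effect on the pump.

The other possibility is that the controls run short of calcium and let the slower samples catch up. The medium supplies 100 nmol/mL, or 1,000 nmol per mg of protein. At a rough rate of 5 to 10 nmol/mg/min, the controls would remove 15 to 30% in 30 minutes, leaving the high-affinity pump near saturation. They would need to consume most of the calcium to compress the difference seriously. Meanwhile, the regenerating system maintains ATP, and azide suppresses uptake by contaminating mitochondria.

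You should therefore see about half the control counts in the NADP samples after subtracting the ATP-free blanks. Both sets have the same tracer specific activity and accumulate calcium approximately linearly for the same time, so half the pump rate gives half the trapped label. The raw counts will be somewhat above half because both include background binding.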